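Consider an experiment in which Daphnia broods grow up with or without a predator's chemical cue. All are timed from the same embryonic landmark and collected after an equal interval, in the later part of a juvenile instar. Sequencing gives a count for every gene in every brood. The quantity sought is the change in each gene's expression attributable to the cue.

Measure each brood's molt phase with kkv and nvd1, compare within sub-stages, and adjust for the phase variation left over.

To see why, write a gene's log expression as y = a + bT + f(p) + error, where T indicates cue and p is phase. Subtracting group means gives, in expectation,

b + mean f(p | cue) − mean f(p | control).

Fixing age does not fix p, and near molting, changes in f can exceed b. Uneven phases therefore leave a bias that replication cannot shrink.

Both markers increase toward premolt, so they reveal p and identify which expression clusters are sub-stages. Within a sub-stage replicated in both treatments, f is approximately linear, giving y ≈ a′ + bT + cs. Here s is the first principal component of the markers' variance-stabilized counts. A likelihood-ratio comparison of count models `~ s + T` and `~ s` then tests b.

This requires overlapping scores, and b excludes effects transmitted through delay. Sub-stages are documented in just one clone, so look for a marker split before excluding broods.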